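A perception researcher naturally assumes that, if people sort the same masked pictures better by meaning than by shape, meaning is processed better. But some pictures are harder to see. If those share a category, a blank impression probably becomes a useful clue, favouring that rule.

A brain imager similarly trusts a high dopamine transporter score. Yet template scaling oversizes the striatum in small heads, and averaging a fixed number of its brightest voxels then flatters those patients. Both comparisons carry a passenger that lifts one side's score.

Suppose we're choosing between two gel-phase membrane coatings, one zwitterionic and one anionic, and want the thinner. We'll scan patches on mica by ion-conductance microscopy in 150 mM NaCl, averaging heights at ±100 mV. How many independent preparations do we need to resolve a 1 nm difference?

Before counting replicates, notice that a second property travels with group membership. If it enters the score, repetition only makes the wrong answer more precise. Our passenger, like visibility or head size, is charge. It alters how far away the pipette stops, making the anionic coating look several nanometres thinner even if the two are equal. We can't equalise it as we might visibility, because it belongs to the coatings.

No number of these averages will do. Stopping distance crests near zero charge and falls whichever sign you add, so reversing the bias doesn't cancel it. The difference between biases reports charge contrast, nearly linearly. Modelling the distances gives only an estimate of thickness, so pilot atomic force microscopy at about 100 pN, or steps between identically charged stacked layers. Calculate your sample size from that pilot's variation between preparations.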